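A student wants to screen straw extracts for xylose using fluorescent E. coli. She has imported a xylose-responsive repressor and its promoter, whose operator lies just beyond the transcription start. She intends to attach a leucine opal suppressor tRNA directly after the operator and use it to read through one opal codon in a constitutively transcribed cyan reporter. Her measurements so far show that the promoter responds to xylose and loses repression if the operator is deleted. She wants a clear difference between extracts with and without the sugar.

Fluorescence in this assay depends on functional tRNA, and everything transcribed ahead of a tRNA starts out attached to its 5′ end.

**Question 1. What could go wrong even though her promoter works?**

The operator will become a foreign leader on the suppressor. It is tempting to assume that RNase P will remove it as it does natural leaders, yet such an extension can wipe out activity. Her cells would then remain near background with or without xylose. Why host processing can fall short is unresolved, and deleting the operator would cost her regulation.

**Question 2. What should she build?**

She should preserve the promoter and operator, then add a hammerhead ribozyme, the mature tRNA, a processable 3′ trailer and a terminator, in that order. The hammerhead tolerates upstream RNA and cuts itself away, taking the operator with it. What matters most is that the cut occurs immediately before the tRNA's first nucleotide. She must therefore leave no extra bases at the join and make the ribozyme's 5′ arm complementary to the first several bases of the tRNA. Borrowing a native tRNA leader is a possibility, but it has not been tested.

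**Question 3. How should she verify the design and sharpen the response?**

Success with other promoters and tRNAs is not assured, so she should measure fluorescence per optical density with and without xylose for constructs with a working hammerhead, a catalytically dead one and none. The dead version reveals whether cutting is necessary, and a constitutive opal suppressor shows whether the reporter is sound.

For better contrast, she should place the reporter under the xylose repressor too and compare a series of leucine-to-opal replacements with a stop-free control. Leak reduction equals uninduced control divided by uninduced variant, and retention equals induced variant divided by induced control. She should keep the lowest stop count that is tight enough. A single opal may suffice, though it may cost over half the signal.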